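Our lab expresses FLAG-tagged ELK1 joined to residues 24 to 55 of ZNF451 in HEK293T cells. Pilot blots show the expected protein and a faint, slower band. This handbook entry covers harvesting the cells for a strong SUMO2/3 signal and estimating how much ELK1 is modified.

1. Express the fusion for 24 to 48 hours and harvest without MG132. Although meant to protect conjugates, proteasome inhibition can reduce this modification, probably by trapping SUMO2/3 on other proteins.
2. Run unfused ELK1, a noncleavable ELK1-SUMO2 standard and a fusion with both SUMO-interacting motifs mutated alongside it. Single mutants can stay active in cells.
3. Give one well 5 µM ML792 for four hours, because blocking SUMO activation should remove genuine conjugates.
4. Lyse in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide, which stops SUMO proteases.
5. Immunoprecipitate through FLAG, since whole lysates can hide modification, and blot for FLAG and SUMO2/3.
6. Divide the SUMO2/3-to-FLAG ratio by the standard's ratio to approximate the modified fraction. Multiple SUMOs per molecule inflate it.

The evidence on MG132 is thin and differs between labs. Test a treated well beside a vehicle well, and adopt the drug only if it improves your signal.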